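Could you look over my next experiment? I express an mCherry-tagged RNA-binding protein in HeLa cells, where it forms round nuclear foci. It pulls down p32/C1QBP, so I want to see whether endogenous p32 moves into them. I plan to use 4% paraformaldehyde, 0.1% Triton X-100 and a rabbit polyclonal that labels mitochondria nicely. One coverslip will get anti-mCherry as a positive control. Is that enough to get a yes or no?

A focus lights up only when the antibody both enters it and finds an exposed epitope. Anti-mCherry addresses entry alone, so it could reassure you falsely. A p32 antibody can stain mitochondria, nucleoplasm and cytoplasmic clumps yet miss nuclear foci containing p32. The evidence is narrow and qualitative, so test yours from the outset.

1. Put GFP on the N terminus of p32 lacking roughly its first 75 residues, checking that your epitopes remain. Full-length p32 should go to mitochondria.
2. Express this by itself and with your mCherry construct.
3. Stain these and your experimental cells identically with anti-p32 and a far-red secondary.
4. Select foci by GFP, including low expressers. Calculate background-corrected focus-to-nucleoplasm ratios for GFP and far-red.
5. Make sure fusion outside the foci stains, and expose separately for endogenous p32.

You can report "no detectable enrichment" only if staining tracks GFP within your foci. Green foci without antibody enrichment leave the question open, as does a fusion that never enters them. Consider another antibody or a knock-in tag then. Fusion recruitment alone proves neither binding nor endogenous recruitment.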